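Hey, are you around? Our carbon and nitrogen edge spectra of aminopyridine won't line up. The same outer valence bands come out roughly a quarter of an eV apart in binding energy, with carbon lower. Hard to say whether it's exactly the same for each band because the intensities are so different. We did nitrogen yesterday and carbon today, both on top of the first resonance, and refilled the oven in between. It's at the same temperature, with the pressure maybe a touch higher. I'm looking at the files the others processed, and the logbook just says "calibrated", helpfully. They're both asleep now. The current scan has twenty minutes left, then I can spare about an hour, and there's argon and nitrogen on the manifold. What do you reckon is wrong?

Most likely it's the photon energy calibration. Monochromator errors differ between edges, so one correction applied to both could easily leave 0.25 eV. If they calibrated each spectrum on its first band, though, suspect that first. Resonance can hide the origin, and mistaking a higher vibrational peak for it at the carbon edge would put all the carbon bands too low. Next would be a contact potential change after the refill, or different analyser settings. Resonant changes in vibrational and band intensities can also move the apparent maxima, with nothing wrong at all.

Let the scan finish, and meanwhile compare raw and processed files to see what shifts were applied, checking the grating, pass energy and lens mode too. If you have a calibrated direct spectrum, try matching each edge to it using the peak of whichever isolated band keeps its shape best.

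Then bleed in argon with the sample still running. At each edge, record argon 3p and the outer valence bands, both at the resonance setting you used and a few eV below it. Allow about ten minutes for each of the four, and put argon 3p3/2 at 15.76 eV. That corrects photon and analyser offsets together, whatever "calibrated" meant.

If the bands now agree, it was calibration or drift, and you can shift each old spectrum onto its new counterpart. If they agree only off resonance, the remaining difference is a real resonant effect, so leave it in. If they disagree even off resonance, compare band onsets there, since overlapping bands can bias the maxima.

With time left, check the nitrogen gas absorption, whose first vibrational peak is near 400.9 eV. If time is tight, just do the two resonant spectra with argon.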